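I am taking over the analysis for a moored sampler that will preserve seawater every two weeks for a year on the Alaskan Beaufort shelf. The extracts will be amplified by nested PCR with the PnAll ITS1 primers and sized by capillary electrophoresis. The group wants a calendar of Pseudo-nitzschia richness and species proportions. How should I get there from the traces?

Each peak arises from DNA the primers amplify, and in Alaskan nested-PCR profiles that commonly includes Fragilariopsis oceanica at 190 bp. Counting it inflates Pseudo-nitzschia richness and shrinks every true proportion. Its frequency outside summer and fall isn't established, so I won't assume winter traces lack it.

I'll classify calibrated peaks, then first try counting only confirmed Pseudo-nitzschia species and dividing by their summed signal. Comparing that calendar with an all-peak version will show whether the choice matters. I'll label mine as confirmed species only and plot the F. oceanica and unassigned shares underneath.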